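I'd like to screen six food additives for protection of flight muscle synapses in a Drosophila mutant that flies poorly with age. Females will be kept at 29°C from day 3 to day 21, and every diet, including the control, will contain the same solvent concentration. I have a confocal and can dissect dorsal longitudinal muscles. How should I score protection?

Solvent effects would be most people's worry, but your matched control covers them.

Take more care over what counts as protected, since a thing can remain visible after losing what it needs to work. Algae kept in darkness can retain a healthy-looking fluorescence ratio with no measurable photosynthetic electron transport. Your equivalent is the nerve's outline, and scoring it could make a useless additive look protective.

In mutants like yours, arbors traced with the membrane stain anti-HRP often hold their length or grow as synapses deteriorate. Co-stain for presynaptic Synapsin and postsynaptic dPak at both ages, since their loss is much more consistent. Find boutons by HRP alone, then calculate the percentage carrying each marker, using thresholds fixed from young controls. Rank additives by how well they limit the fall relative to solvent alone, and flight-test the best.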